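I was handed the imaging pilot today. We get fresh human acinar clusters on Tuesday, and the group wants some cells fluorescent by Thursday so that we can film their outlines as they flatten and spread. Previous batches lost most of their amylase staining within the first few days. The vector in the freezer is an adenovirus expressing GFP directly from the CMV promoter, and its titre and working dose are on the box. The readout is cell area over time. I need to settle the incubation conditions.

The falling amylase makes me wonder whether these clusters should meet the virus in the refrigerator. That matters when the label depends on an amylase promoter driving Cre. Warm acinar cells lose that promoter's activity during delivery, and a night at 4°C holds their identity until the vector is aboard.

But my GFP runs straight off CMV. It will be expressed whether a cell is still acinar or already turning duct-like, so losing amylase costs me no label. Chilling would just postpone expression, and I need signal by Thursday.

I will transduce at 37°C in the ordinary way. On Tuesday I will wash the clusters, estimate the cell number, and calculate the stock volume as the working multiplicity times cell number divided by infectious titre. They can stay in the incubator overnight and be washed and plated on Wednesday. An untransduced well will show me autofluorescence and whether the virus affects spreading. In the figure legend I will call the green cells transduced cells, since this vector says nothing about their origin.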